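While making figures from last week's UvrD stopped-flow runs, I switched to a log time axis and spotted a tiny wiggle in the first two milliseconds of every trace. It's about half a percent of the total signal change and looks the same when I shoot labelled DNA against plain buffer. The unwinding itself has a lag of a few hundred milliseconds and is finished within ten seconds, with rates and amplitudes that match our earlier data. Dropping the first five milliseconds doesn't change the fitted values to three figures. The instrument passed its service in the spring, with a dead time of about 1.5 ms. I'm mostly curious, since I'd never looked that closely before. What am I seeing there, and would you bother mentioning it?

That's almost certainly a mixing or stopping transient, as the flow halts and the brief pressure pulse and vibration settle. It occurs around the dead time and appears with plain buffer, so it isn't UvrD activity, and it is far too small and early to affect your kinetics.

I'd just put "the first 5 ms were excluded from fitting" in the methods, if that's the fit you report. If the wiggle shows in your figure, a few words in the legend identifying it as a mixing artefact will do.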